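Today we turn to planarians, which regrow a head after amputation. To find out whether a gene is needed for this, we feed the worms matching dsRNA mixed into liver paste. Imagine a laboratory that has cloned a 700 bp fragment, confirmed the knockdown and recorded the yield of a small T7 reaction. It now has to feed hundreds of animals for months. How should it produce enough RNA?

Most people would put a promoter at each end of the fragment and buy more enzyme. That sends polymerases head-on along one template, which is the likely reason it yields several times less than it could.

Instead, picture two T7 promoters standing back to back, about 225 bp apart. Each reads outward into its own copy of the fragment. Keep the copies as direct repeats, so that one gives sense RNA and the other antisense. The polymerases now move apart, and you can expect about three to seven times the dsRNA.

Follow each copy with three terminators and open the plasmid in its backbone. Transcribe, add DNase and RNase T1, and purify. You will get fewer apparent multimers than by letting polymerases run off cut ends, but only if you trim the leftover tails. Measure yield afterward, since unpaired RNA also absorbs.

Remember that this advice concerns the test tube. Inside E. coli, inward-facing promoters do somewhat better at this length. Longer incubations might also narrow the gap, so check yours in a small reaction.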